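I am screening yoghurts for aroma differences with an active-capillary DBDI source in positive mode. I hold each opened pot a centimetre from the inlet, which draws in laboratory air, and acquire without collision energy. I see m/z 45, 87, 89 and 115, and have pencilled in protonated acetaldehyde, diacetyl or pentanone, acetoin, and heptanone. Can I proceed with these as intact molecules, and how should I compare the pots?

Yes, proceed with those as provisional MH⁺ assignments. The peak at 45 would need a different reading if you were feeding a closed inlet with gas containing only a few ppm of water. There, a reagent at m/z 29, probably N₂H⁺, can protonate methyl ketones so energetically that they break up, often giving 45. Your inlet draws room air over a wet food, so there is ample water. Hydronium and its hydrates do the protonating, and small ketones largely survive. You do not need a humidifier or a comparison of dry and humid spectra.

Keep the sample mass, temperature, distance and sampling time constant. Record room air between pots, subtract that background, and average the steady part of each signal. Run replicate pots in random order, with a reference sample at intervals to track drift.

Confirm the names with standards and, where possible, accurate mass. Diacetyl and pentanone share nominal m/z 87, while acetoin shares its formula with butyric acid and ethyl acetate. Those ordinary overlaps are your main identification problem.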